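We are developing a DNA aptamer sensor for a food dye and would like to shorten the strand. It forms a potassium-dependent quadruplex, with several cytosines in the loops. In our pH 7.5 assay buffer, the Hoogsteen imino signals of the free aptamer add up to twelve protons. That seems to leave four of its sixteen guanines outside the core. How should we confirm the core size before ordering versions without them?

Best answer: Most people divide the imino count in assay buffer by four, but that can overlook a whole quartet. When loop cytosines pair and sit on the end of the stack, their protonation exchange can smear its four iminos into the baseline around neutrality. Your spare guanines might be a fourth layer.

Before trimming, take one folded batch through pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4 at 25 °C, with no heating between measurements. Do not swap the acidic points for a cold run, because the loops can stay mobile in the cold.

Pick the spectrum with the most imino intensity, probably below pH 6. For a single conformer, the layer count is its total Hoogsteen area divided by four times the mean area of an isolated proton. Back this up with cyclic H1–H8 NOEs.

How often aptamers behave this way is unknown, and acid can change their topology. Trust the result at pH 7.5 only if the aromatic peaks show the same species in the same proportions throughout.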